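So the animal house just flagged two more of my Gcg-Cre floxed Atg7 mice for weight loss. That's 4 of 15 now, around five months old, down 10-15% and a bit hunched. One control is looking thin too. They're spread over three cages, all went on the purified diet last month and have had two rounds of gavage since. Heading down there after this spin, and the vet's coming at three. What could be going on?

With a control thin too, I'd first suspect gavage injury or the diet.

- Oesophageal injury or aspiration fits the hunching. Check breathing and neck swelling, and match onset to gavage dates and operator.
- They may be eating or drinking poorly. Check hoppers, water, incisors and the diet batch.
- Infection is possible, so look for diarrhoea and thin cagemates.
- Atg7 loss, including in Gcg-Cre-expressing neurons, becomes likelier if knockouts predominate. Check gait, tremor and glucose.

Pause gavage, weigh everyone, and provide wet mash, gel and warmth. Call the vet now for laboured breathing, coldness, marked lethargy or anything at your humane endpoint, which 15% plus hunching may already meet. If any are culled, arrange necropsy including oesophagus and lungs, and save blood, gut, pancreas and brain.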